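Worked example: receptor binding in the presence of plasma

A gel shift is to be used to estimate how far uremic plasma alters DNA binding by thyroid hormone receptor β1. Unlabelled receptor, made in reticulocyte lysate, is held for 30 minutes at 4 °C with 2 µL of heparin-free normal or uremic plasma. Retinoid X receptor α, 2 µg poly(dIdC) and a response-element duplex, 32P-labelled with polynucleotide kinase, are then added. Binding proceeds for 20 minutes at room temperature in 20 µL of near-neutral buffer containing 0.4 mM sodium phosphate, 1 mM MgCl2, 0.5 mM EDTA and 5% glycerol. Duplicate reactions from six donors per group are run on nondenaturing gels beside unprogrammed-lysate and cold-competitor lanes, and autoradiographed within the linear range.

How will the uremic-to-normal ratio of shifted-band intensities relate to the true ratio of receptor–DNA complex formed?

What the film records is 32P at the shifted position, so I need the label per DNA molecule to be the same in both groups. If uremic plasma did nothing to binding, could I still see a fainter band?

My first thought is that kinase labelling leaves an exposed 5′ phosphate, and plasma contains alkaline phosphatase, which is often raised in uremia. To distort the ratio by 20%, uremic plasma would have to strip about a fifth more of the label in 20 minutes. But the probe is absent during the preincubation, and then meets tenfold-diluted plasma at room temperature, far below the enzyme's optimal pH. More importantly, 0.4 mM phosphate is a competitive inhibitor in enormous excess over a probe that is probably nanomolar or less. My rough estimate is a loss of a few percent at most, so even a doubling of phosphatase would barely move the ratio.

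I also wonder about plasma nucleases, since some magnesium remains free. However, the EDTA binds much of the calcium that supports DNase I, and 2 µg of poly(dIdC) supplies a large excess of decoy DNA. Substantial digestion is unlikely, and it would show as smearing or loss of total intact probe.

Finally, could a plasma protein produce a band that I mistake for receptor? It would have to bind despite the poly(dIdC) and migrate with the heterodimer. The cold-competitor and unprogrammed-lysate lanes help identify the specific complex, making this an unlikely source of error.

I therefore expect the uremic-to-normal intensity ratio, after background subtraction, to match the true ratio of receptor–DNA complex closely, within ordinary gel error. A band half as intense would mean about half as much complex.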